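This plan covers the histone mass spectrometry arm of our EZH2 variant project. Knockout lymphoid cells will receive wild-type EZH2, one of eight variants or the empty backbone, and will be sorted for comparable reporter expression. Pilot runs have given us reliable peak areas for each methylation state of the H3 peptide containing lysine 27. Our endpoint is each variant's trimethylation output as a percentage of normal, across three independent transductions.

Every transduction will also include the catalytically dead mutant Y731F, with numbering checked against our isoform. This arm will define zero.

For each sample, M will be the trimethylated share of the total signal for that peptide. Within a transduction, output will equal 100 × (M_variant − M_dead)/(M_WT − M_dead).

The backbone arm will be reported on this scale as a result in its own right. Cells lacking EZH2 can build up EZH1, whereas cells given EZH2 lose that excess even if the protein cannot methylate anything. The spectrometer cannot tell which enzyme placed a methyl group. Subtracting the backbone value could therefore deduct methylation that the variant cultures do not have, with the weakest variants suffering most.

We will verify expression and SUZ12 binding for all constructs, including Y731F. Variants failing either test will be flagged and compared with backbone, since persistent EZH1 could pass for residual function.

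Support for the EZH1 explanation is narrow and correlative, so all arms will be blotted for it. If backbone and Y731F give the same M, either can anchor the scale.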